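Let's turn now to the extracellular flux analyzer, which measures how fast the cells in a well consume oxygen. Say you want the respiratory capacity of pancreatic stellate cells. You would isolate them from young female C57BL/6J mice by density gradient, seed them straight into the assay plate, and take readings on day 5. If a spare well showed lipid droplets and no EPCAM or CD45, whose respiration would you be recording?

You would be recording fibroblasts and mesothelial cells together. These preparations contain both, and the sensor adds up everything in the well. Mesothelium, the sheet covering the pancreas, generally carries neither EPCAM nor CD45, so your spare well looks reassuring with those cells sitting in it.

How do we make them visible? Seed a chamber slide when you seed the plate, and fix it on the morning of the run, because proportions at isolation need not hold five days later. Give it 15 minutes in 4% paraformaldehyde and 5 minutes in 0.4% Triton X-100. Antibodies go on overnight at 4°C: GPM6A marks mesothelium, and SCA1 marks fibroblasts. Secondaries take 2 hours at room temperature. With a mesothelial positive control beside it, score each marker against every nucleus.

To favor fibroblasts in the first place, sort with SCA1. Sorting may activate them, so say in your methods that you did it. For this run, then, plate retinoid-positive, F4/80-negative, SCA1-positive cells, and put the two day-5 percentages next to your oxygen trace.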